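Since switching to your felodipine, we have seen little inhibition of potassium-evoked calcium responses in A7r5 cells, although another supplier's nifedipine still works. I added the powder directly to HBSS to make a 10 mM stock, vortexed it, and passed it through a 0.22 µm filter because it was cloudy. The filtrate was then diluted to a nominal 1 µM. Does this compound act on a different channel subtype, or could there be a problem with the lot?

The likeliest problem is the stock preparation. Felodipine is practically insoluble in water, so the cloudiness was undissolved drug and the filter removed nearly all of it. It blocks the same L-type channels as nifedipine, and 1 µM should strongly inhibit your response.

Make a fresh 10 mM stock in anhydrous DMSO (3.84 mg/mL), check that it is clear, and store aliquots in the dark at −20 °C without filtering. Dilute to 1 mM in DMSO, then 1:1,000 into serum-free HBSS just before use. Preincubate for 10 to 15 minutes and include the drug in the potassium solution too.

Compare 10 nM, 100 nM and 1 µM with nifedipine and 0.1% DMSO, using glass where possible because felodipine sticks to plastic. If it still fails, send us the lot number and traces.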